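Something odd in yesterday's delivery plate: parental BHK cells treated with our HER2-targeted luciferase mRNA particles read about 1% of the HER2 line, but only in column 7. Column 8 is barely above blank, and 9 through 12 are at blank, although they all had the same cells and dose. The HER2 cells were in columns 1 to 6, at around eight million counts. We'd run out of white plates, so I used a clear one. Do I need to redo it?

Probably not. This looks like light leaking through the clear plate: column 7 borders wells at eight million counts, and the signal disappears with distance. Real delivery would appear in all six parental columns.

Use columns 9 to 12 as your parental result, and record why you excluded 7 and 8. The bright wells also spill into each other, so repeat if you need small differences among them or a publication figure.

For the next run:

1. Use an opaque white plate, or transfer lysates into one for reading. Black also works with this much signal.
2. Leave two empty columns between the lines, especially if clear is all you have.
3. Put reagent without cells beside the bright wells. Any signal above a distant blank measures the crosstalk directly.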